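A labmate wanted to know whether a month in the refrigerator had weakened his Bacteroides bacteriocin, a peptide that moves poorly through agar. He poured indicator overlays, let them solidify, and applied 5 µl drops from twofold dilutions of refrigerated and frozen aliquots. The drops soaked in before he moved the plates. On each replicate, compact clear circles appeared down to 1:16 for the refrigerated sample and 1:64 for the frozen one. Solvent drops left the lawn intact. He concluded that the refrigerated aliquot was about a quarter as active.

His conclusion is sound. With a peptide like this, the location of clearing can mislead when molten agar is poured over material already lying on the plate. The liquid can apparently carry it off, leaving trails and isolated patches that may be attributed to the wrong sample. Here, however, the overlay was solid before any peptide touched it. No flowing agar could have moved the samples, so each circle belongs to the drop placed there.

The ordinary endpoint calculation applies. Take the reciprocal of the last dilution that clears the lawn and divide it by the volume applied in milliliters. The refrigerated aliquot has 16 / 0.005, or 3,200 arbitrary units per ml, and the frozen one has 64 / 0.005, or 12,800. The ratio is one quarter, and the solvent control shows that the liquid itself was not responsible.

He can report a roughly fourfold difference, noting that the series resolves activity only in twofold steps. There is no need to repeat the samples on separate plates.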